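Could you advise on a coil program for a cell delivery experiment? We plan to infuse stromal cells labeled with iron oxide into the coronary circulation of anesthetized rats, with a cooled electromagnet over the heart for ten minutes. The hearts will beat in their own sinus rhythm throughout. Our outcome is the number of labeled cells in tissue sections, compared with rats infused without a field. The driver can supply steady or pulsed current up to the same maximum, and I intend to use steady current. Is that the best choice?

Keep the current steady for the whole ten minutes. The magnet's job is to hold cells against flowing blood, and every interruption gives the blood a chance to move them on.

A sustained pull does become a problem when loose magnetic particles are used to trigger heartbeats. In rats paced that way at 5 Hz, leaving a quarter of the pulse current on between pulses almost eliminates capture, even with enough particles present. People doing that work switch the field off for most of each cycle and tolerate the washout. Your hearts set their own rhythm and your outcome is retained cells, so you have no reason to make that trade.

Place the pole at a reproducible distance from the target, and turn it on before the infusion starts. Check beforehand that the field at that distance and the coil temperature stay stable over the full period. Give the controls the same infusion and handling, collect all hearts at the same interval, and count the sections blind. Go ahead with the continuous field.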